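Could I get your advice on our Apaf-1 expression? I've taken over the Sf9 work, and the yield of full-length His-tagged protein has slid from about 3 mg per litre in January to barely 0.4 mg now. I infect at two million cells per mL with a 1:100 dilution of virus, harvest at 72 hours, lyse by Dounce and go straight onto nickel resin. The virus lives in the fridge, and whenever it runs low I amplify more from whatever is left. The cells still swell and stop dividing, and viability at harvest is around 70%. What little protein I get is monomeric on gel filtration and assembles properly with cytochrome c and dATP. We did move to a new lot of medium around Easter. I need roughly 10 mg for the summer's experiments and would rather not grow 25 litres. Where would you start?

I'd start by replacing the virus. Repeatedly amplifying from leftovers selects for defective particles and viruses that have lost the insert, especially with a gene as large as Apaf-1. Those stocks still make cells swell and stop dividing, so the infection looks normal while yield slides. Your protein behaves properly, which suggests you're simply making less of it.

Go back to a frozen early stock, or transfect fresh bacmid after checking the insert by PCR. Harvest P1 after four or five days, then amplify once at an MOI of 0.1 or less, collecting at about 72 hours. Express from that P2, or P3 at most. Allow two to three weeks. Before scaling up, test 1:50, 1:200 and 1:1,000 dilutions in 25 to 50 mL cultures, sampling at 48, 60 and 72 hours. If you can titre it, aim for an MOI of about 2.

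Lost titre in the fridge is the next possibility, followed by the medium lot or ageing cells. While the new virus is coming along, try your current stock at 1:20 and 1:100 in two medium lots, and blot equal cell numbers for His. Rescue by more virus points to titre, and rescue by the other lot points to medium. Thaw fresh cells if yours are past about 30 passages or no longer double in 24 to 30 hours. Run whole cells, cleared lysate and nickel flow-through on the same blot, since a strong whole-cell band would redirect you to lysis or tired resin.

At January's yield you need about 3.5 litres, so plan on five. If fresh virus and cells still fall short, try High Five cells, harvesting nearer 48 hours to limit proteolysis.

To stop this recurring, freeze P1 aliquots or infected cells as a master stock and make every working batch from those. Keep working virus dark at 4 °C with 2% serum, and replace it every few months.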